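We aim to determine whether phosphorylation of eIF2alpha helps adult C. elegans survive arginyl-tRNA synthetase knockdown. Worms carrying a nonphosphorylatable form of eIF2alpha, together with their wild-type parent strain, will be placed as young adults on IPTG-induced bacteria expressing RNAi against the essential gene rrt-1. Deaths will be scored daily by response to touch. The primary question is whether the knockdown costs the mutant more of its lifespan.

The comparison will be made at two induction levels, because the customary 1 mM IPTG alone could give a false negative. On this RNAi, gcn-2 mutants live roughly 10% less than wild type at 0.25 mM, yet die about as early as wild type at 1 mM. We think the lower dose leaves enough synthetase working for the genotypes to differ. Although GCN-2 phosphorylates eIF2alpha, our mutant need not follow the same pattern.

Liquid cultures of the rrt-1 clone and empty vector will each be induced at 0.25 and 1 mM before seeding. Both strains will run concurrently on all four foods, with about 100 animals per group on several plates, and the experiment will be repeated independently.

At each dose, we will express mean lifespan on RNAi as a percentage of the same strain's empty-vector mean, then subtract the mutant value from the wild-type value. Early, overlapping curves at 1 mM will not suffice to rule out protection. If 0.25 mM consistently gives the wider gap, we will use it for all further work on this strain.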